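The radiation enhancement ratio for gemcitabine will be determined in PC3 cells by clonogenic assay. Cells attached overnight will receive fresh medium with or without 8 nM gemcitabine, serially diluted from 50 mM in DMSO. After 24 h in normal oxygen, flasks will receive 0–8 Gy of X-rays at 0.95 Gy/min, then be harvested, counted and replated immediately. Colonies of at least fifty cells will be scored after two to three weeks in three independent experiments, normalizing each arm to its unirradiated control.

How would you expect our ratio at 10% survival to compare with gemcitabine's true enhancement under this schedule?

One difference between the arms is that only the treated cells receive DMSO, which can be toxic and can protect against X-rays by scavenging hydroxyl radicals. However, going from 50 mM to 8 nM is a 6.25-million-fold dilution. With dilutions made in medium, this leaves about 0.000016% DMSO, or roughly 2 µM. Appreciable radioprotection requires tens of millimolar or more, and toxicity generally requires concentrations approaching 1%. The solvent is thousands of times too dilute to matter.

Gemcitabine itself may kill some cells or slow their proliferation, which could be mistaken for sensitization. Counting cells at replating and normalizing each arm to its own unirradiated control removes that independent effect. Two to three weeks also gives temporarily delayed PC3 survivors reasonable time to reach fifty cells. Any accumulation in early S phase or depletion of deoxynucleotides is part of the drug's action and belongs in the measured enhancement.

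Immediate replating could reduce recovery from potentially lethal damage compared with delayed plating. That effect is most important in confluent, quiescent cultures, whereas these cells were recently seeded. Both arms are also harvested alike, and immediate replating is part of the schedule being evaluated, so it limits extrapolation to other schedules without biasing this one.

The measured ratio should therefore approximate gemcitabine's true enhancement under this schedule, within ordinary clonogenic assay error and with no material bias expected in either direction. It should be calculated from the fitted, separately normalized curves as the dose giving 10% survival without gemcitabine divided by the dose giving 10% survival with it, with a value above one indicating radiosensitization.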